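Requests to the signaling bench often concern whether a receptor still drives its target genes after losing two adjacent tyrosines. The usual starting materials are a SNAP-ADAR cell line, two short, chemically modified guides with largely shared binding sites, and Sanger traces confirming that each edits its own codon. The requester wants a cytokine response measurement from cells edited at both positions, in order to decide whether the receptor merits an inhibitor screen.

Deliver both existing guides together in one transfection mix.

1. Use each at its validated dose. These guides apparently leave after editing, so overlap alone does not justify staggering or redesign.
2. Repeat at 48 hours and stimulate near 72 hours, adjusting for receptor turnover, because old protein must clear.
3. Compare G/(A+G) at each site with dose-matched wells pairing each guide with a distant, enzyme-recruiting guide, because the supporting evidence is thin. Change strategy only if the overlapping pair specifically loses editing.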